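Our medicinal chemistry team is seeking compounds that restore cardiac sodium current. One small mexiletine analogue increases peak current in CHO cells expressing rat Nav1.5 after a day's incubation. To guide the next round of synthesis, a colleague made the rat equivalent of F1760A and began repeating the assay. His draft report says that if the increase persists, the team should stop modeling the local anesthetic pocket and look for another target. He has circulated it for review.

That decision rule could discard the correct pocket. F1760 governs acute block, but mexiletine itself still raises F1760A current after prolonged exposure. It is Y1767A that eliminates the increase. A small analogue may behave similarly, so I recommend the following revision.

1. Make the rat equivalent of human Y1767A the lead mutant, and keep the existing construct for comparison. This change matters most.
2. Because the compound is new, compare side-chain orientations across channel structures and check local model quality. Consider its neutral form and the fenestration between domains I and IV, toward which the tyrosine can turn. A small ligand there may miss F1760, whereas a larger one may touch both residues.
3. Divide every transfection, wild type included, between compound and vehicle for 24 hours, with 100 µM mexiletine as a reference. Account for serum by multiplying total concentration by the unbound fraction to obtain free concentration.
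4. Wash thoroughly so that lingering block does not conceal a gain. Use about 15 mM external sodium for voltage control, hold near −140 mV, and verify full availability for each construct.
5. Divide treated by vehicle peak current density. Test the construct-by-treatment interaction with cells nested within transfections, choosing the sample size from pilot variance. Wild type must respond for the comparison to mean anything.
6. Examine trafficking independently. Look for greater membrane staining, and ask whether brefeldin A prevents the gain. A short cycloheximide treatment probes the need for new protein, and combining the analogue with mexiletine tests additivity.

If enhancement disappears in the tyrosine mutant, the pocket remains a good candidate even if the phenylalanine mutant responds. The report should stop short of claiming proof, because altered folding or gating could give the same result. Docking aimed at that tyrosine would not be independent confirmation, and each new analogue needs its own test.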